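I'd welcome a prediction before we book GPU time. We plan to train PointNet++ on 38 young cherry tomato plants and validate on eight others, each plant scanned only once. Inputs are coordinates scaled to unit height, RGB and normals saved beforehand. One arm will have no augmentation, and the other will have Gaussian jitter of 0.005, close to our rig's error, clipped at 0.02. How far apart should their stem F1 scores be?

Many people would ask first about leakage between the sets, but separate plants with one scan apiece rule out shared specimens.

What catches my eye is that a defence against overfitting has been calibrated to the hardware. How accurately something is measured says little about how hard it must be scrambled before a model stops relying on it. Where examples are scarce, slight scrambling probably lets the model go on looking up answers it has stored.

In your second arm, a stem point will typically move half a percent of plant height along each axis, so its location still gives away its label. I expect both arms to overfit and to finish within two or three points of each other. The comparison would suggest that jitter has nothing to offer, and you could forfeit about 15 points of stem F1.

That gain comes at 4-11% of height, where the training plants look ruined. The numbers are peculiar to young tomato with colour and normals, and are not widely established, so spend your booking on a range. Use five arms, at σ = 0, 0.02, 0.04, 0.08 and 0.12, with several seeds in each. Remove the clip, which would otherwise cut the large settings down to 0.02. Perturb only the training coordinates, anew at each load, and do not recalculate normals afterwards. Add a higher arm if stem F1 has not flattened. Finally, choose from the level stretch, check that held-out loss no longer climbs during training, and confirm the result on fresh plants.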